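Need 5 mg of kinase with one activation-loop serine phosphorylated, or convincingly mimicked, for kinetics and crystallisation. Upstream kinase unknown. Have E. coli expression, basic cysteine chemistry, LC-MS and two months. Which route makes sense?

I'd encode phosphoserine directly by amber suppression in E. coli, which gives the real modification without the upstream kinase. Order a phosphoserine system with its matching serB deletion strain now, preferably lacking release factor 1. Use a C-terminal tag to exclude truncations, purify with phosphatase inhibitors, and scale from a one litre trial, allowing for 5 to 10 litres.

Confirm occupancy and position by intact and peptide LC-MS. Ion exchange often removes unphosphorylated protein, and phosphatase treatment gives your kinetic control. Check wild type first, since many kinases autophosphorylate in E. coli.

If yields are poor by week four, convert a cysteine mutant to dehydroalanine and add thiophosphate. This gives phosphocysteine, but expect mixed epimers and competing native cysteines. Make the glutamate mutant alongside, trusting it only if it activates.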